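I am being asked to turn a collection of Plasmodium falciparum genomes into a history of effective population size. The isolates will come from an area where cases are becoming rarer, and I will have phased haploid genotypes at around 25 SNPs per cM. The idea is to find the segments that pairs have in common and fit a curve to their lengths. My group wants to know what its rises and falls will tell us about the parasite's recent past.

Shared segments arise when two parasites inherit the same piece of chromosome from one ancestor, and each round of meiosis in a mosquito can shorten that piece. My sample will hold many short segments from distant ancestors and perhaps some very long ones from immediate relatives.

The long ones deserve my attention. When a smooth decline is simulated in this species, IBDNe often dips around generation 20, and segments under 1.5 generations old cause part of that dip. With them gone, it is much smaller. Moving the cutoff to 4 cM would keep them, while giving me wide intervals or underestimates further back. Other labs don't all get the same result, so I should see what removal does in my hands.

I'll use hmmIBD with a 2 cM minimum. It is about a hundred times slower than the fastest caller, but gives less biased estimates on data like mine.

Before interpreting anything, I'll simulate a smooth history with our sampling, recombination rate and markers, and keep the genealogies. That gives me true segments to set beside the called ones. I'll drop the true segments younger than 1.5 generations and every call overlapping one in the same pair. Both sets go through IBDNe before and after.

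Should the dip shrink, relatives might be behind a similar one in our isolates. Should it remain only in the calls, I'll suspect calling errors. Should it remain in the true segments, I'll question the estimator or our sampling.

Real segments come undated, so I'll prune isolates until no pair shares more than half its genome. Field curves still dip after that, and the cause is unsettled among remaining relatives, true decline and population structure. If my simulation implicates relatives, tighter pruning is the first thing to try. It isn't a proven fix, so I'll compare thresholds against the history I simulated.

The group will get the broad trend, with any such dip described as a possible artifact. Even if it outlasts pruning and a longer cutoff, I won't claim a bottleneck or recovery without independent evidence.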